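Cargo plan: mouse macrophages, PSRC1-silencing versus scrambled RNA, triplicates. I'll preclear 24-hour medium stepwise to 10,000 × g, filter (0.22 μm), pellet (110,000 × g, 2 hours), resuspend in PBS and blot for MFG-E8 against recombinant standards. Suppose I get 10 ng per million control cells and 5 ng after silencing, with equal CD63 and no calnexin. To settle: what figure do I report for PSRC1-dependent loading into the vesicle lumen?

Let's draw a vesicle and ask where MFG-E8 would sit. It has a signal peptide, so macrophages send it through the secretory pathway, and its C2 domain binds phosphatidylserine on exposed membranes. The vesicle lumen, meanwhile, derives from cytosol. Whether MFG-E8 meets a vesicle inside an endosome or in the medium, we expect it on the outside.

Now we follow it through the preparation. Surface-bound protein passes the filter with its vesicle, pellets at 110,000 × g and appears on the blot just as internal protein would. A PBS wash or size-exclusion step would reduce free protein but leave much of this coat attached. Equal CD63 suggests similar vesicle recovery, and absent calnexin argues against endoplasmic reticulum contamination, but neither tells us which side of the membrane we are measuring.

How much external protein would matter? A change of 5 ng per million cells would explain our whole result, and for this protein we expect nearly all the signal to be external. Silencing could halve it by reducing MFG-E8 secretion or phosphatidylserine exposure, with no change in luminal loading.

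To test for an internal pool, we would split fresh vesicles into untreated, proteinase K, and proteinase K plus Triton samples. An internal marker such as ALIX should survive protease alone and disappear with detergent. Only MFG-E8 that behaves the same way counts as luminal, and we should expect little or none.

So we have no figure to report for luminal loading. We can report that PSRC1 silencing lowers MFG-E8 in the small-vesicle pellet by 50%, from 10 to 5 ng per million cells at equal CD63, most likely through loss of surface-bound protein. A luminal figure would have to come from the difference between the protease-protected amounts.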